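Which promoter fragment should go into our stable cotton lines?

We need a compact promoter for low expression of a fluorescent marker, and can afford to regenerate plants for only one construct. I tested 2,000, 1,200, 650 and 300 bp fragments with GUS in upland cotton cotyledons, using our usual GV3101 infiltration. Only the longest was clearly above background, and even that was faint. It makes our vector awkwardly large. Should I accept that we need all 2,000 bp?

The usual approach is to keep the shortest fragment that beats background, but that mistakes your detection limit for the promoter's boundary. GV3101 can forfeit about nine tenths of the attainable signal in cotton cotyledons, so a useful short fragment could look dead. Retest before committing.

1. Move every fragment and a promoterless control into LBA4404. This matters most: expect roughly ten times the activity of GV3101 and four times that of EHA105. Use intron-containing GUS so bacteria cannot contribute signal.

2. Resuspend to an OD600 of 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone.

3. Degas briefly, add 0.01% Tween 20, and inoculate all seedlings identically. Reserve 0.03–0.05% Silwet L-77 for inadequate signal, since it also increases wound-responsive transcription.

4. Pilot the 2,000 and 300 bp fragments at three, four and five days. Choose the day that best separates the weak one from background in healthy tissue. Support for the strain ratios is limited, and the additives were tuned for EHA105, so include your old conditions and confirm the improvement.

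5. Assay at least three independent seedlings per construct. Pieces of one cotyledon are technical replicates. Net activity is 4-MU per minute per milligram of protein, minus the LBA4404 promoterless value.

6. Check stress, because LBA4404 provokes the most of the three strains. By qRT-PCR, calculate ΔCt as GhWRKY40 Ct minus GhUBQ7 Ct. Subtract untreated ΔCt from inoculated ΔCt, and calculate induction as 2^(−ΔΔCt).

7. If your choice hinges on a region with W-boxes or other defense motifs, repeat that comparison in EHA105 with 0.01% Tween 20. Activity caused by infection may vanish in a healthy transgenic plant.

Then take forward the shortest fragment with adequate, reproducible activity. You will still need to verify expression in the regenerated plants, especially outside the cotyledons.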